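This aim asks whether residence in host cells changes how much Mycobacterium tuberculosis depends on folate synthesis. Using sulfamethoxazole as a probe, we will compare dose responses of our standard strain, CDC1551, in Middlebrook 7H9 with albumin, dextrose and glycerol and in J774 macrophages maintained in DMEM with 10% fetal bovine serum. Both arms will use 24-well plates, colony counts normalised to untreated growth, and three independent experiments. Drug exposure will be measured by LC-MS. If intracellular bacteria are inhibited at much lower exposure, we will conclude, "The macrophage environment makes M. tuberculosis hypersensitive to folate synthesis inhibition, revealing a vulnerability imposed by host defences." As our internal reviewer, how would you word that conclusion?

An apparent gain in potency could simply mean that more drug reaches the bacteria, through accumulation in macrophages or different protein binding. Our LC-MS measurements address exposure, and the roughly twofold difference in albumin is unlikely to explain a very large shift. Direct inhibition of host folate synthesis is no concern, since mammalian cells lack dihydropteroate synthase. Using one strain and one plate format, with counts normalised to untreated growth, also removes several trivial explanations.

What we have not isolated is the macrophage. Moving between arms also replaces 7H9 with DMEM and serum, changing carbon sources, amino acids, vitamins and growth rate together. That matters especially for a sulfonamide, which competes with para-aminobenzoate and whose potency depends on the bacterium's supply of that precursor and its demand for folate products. Listing those differences does not establish which could increase sensitivity. Does any act directly on folate recycling? Vitamin B12 does, and it is absent from 7H9 but available from serum and host cells. Methylfolate returns to use through two methionine synthases: MetH needs B12, while MetE is repressed by it. Our arms may therefore rely on different enzymes, so we must ask whether both work in our strain.

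The design could not tell us this, but CDC1551 is known to have a truncated MetH. Given B12, it can lose both routes, probably trapping folate in its methylated form. The size of the effect is known only from limited experimental data: B12 alone tends to sensitise them sharply to sulfonamides, with no macrophage present.

We should write, "MetH-defective CDC1551 was more sensitive to sulfamethoxazole in J774 cultures than in B12-free 7H9; B12 availability could explain this without host defences." Before claiming more, we should test broth with B12, normalised to its own untreated growth, and compare a MetH-intact strain in both arms.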